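A soil microbiologist would naturally assume that heavily irradiated soil is sterile. However, resistant bacteria such as Deinococcus can survive in dry soil and may multiply once it is wetted. Their colonies are then credited to whichever strain the experimenter added.

A plant biologist likewise expects an inducible gene to do nothing until induced. Yet slight expression of a gene for making the hormone auxin can already stimulate growth, so induction seems to bring no benefit. In both fields, an activity that has merely been reduced is entered in the calculation as zero.

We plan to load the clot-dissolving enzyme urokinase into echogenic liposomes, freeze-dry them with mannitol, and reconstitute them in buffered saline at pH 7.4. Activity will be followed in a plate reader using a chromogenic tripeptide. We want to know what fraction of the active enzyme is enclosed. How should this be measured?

The tempting baseline is the intact liposome, whose contents, like the irradiated soil or uninduced gene, are presumed inert. If they react, detergent will add little signal and a useful formulation may be discarded.

This can happen with the related enzyme tPA, which cleaves small substrates while enclosed in such liposomes, although shielded from proteins. Findings are mixed between laboratories, and for urokinase it is only a suspicion. Unlike soil survivors, however, the unexpected activity is worth keeping, because it can supply the answer.

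Test intact samples and samples lysed with 0.5% Triton, each with and without a two- to fourfold molar excess of the protein inhibitor PAI-1. Confirm that free urokinase is almost completely inhibited. Activity that withstands further PAI-1, but disappears when lysis comes first, represents shielded enzyme and is no fault in the control. Divide it by the uninhibited intact rate. If lysis alone raises activity after correction for Triton's effect on free enzyme, add that gain to the protected rate and divide by the corrected lysed rate instead.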